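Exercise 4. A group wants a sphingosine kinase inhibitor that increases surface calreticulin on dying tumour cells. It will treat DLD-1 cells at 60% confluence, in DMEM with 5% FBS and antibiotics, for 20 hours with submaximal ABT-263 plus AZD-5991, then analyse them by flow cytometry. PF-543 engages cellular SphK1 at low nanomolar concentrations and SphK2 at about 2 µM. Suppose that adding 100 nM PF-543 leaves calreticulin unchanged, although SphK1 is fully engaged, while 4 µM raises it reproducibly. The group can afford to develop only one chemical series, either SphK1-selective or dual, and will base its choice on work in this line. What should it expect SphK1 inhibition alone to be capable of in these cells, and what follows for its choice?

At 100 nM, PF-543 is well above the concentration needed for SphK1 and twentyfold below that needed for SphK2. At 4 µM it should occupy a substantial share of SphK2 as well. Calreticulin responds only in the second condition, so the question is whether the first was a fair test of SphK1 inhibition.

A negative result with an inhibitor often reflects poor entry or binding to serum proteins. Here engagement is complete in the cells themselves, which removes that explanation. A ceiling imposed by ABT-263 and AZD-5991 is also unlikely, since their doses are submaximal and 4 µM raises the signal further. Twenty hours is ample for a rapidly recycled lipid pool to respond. But does stopping the enzyme deprive these cells of its product? FBS contains sphingosine-1-phosphate, which acts on surface receptors and can enter cells. The medium could therefore replace what 100 nM PF-543 takes away, even with every SphK1 molecule occupied.

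The response at 4 µM does not exclude this. Blocking both kinases, or hitting another target, might overcome an external supply that selective inhibition cannot. Masking by serum and true compensation by SphK2 predict the same pair of results, so these doses cannot separate them. Nor can I deduce how much the serum contributes. That takes an experiment with its lipids removed.

The group should regard SphK1 inhibition alone as possibly sufficient and leave the series unchosen until it has repeated both doses in 5% delipidated FBS, with ordinary FBS alongside. It should reset the BH3 mimetics to a submaximal dose in that medium, since the cells may become more sensitive. Enhancement at 100 nM would support the selective series, while a persisting need for micromolar drug would favour the dual one. I am confident that the present data do not show a need for dual inhibition, and less sure how the retest will fall.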